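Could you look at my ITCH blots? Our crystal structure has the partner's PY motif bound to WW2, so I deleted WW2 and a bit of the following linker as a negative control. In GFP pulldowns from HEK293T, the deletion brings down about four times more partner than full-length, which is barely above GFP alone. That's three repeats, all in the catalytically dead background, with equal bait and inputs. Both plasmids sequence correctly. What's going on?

My best bet is that you've relieved ITCH's autoinhibition. WW2 and the following linker pack against the HECT domain and hold the protein closed. Deleting them opens it up, leaving WW1, WW3 and WW4 available to bind the PY motif. That would also explain the weak full-length signal, and your structure can still be right, since it doesn't show that only WW2 can bind.

Less likely, the deletion exposes a sticky surface. The quickest way to tell is to test both baits against a partner with its PY tyrosine changed to alanine. Lost binding points to the other WW domains, while persistent binding suggests stickiness or a second site.

For the next round, I'd keep the dead background and add these:

- Use ITCH with the conserved binding tryptophan mutated in all four WW domains as your negative bait.
- Delete only the inhibitory linker, keeping WW2. Stronger binding than full-length would support autoinhibition.
- Mutate the WW2 pocket in that open construct to measure WW2's contribution. In full-length ITCH, the mutation could itself loosen the closed state.

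If the remaining domains mask WW2's contribution, compare the four individually as GST fusions, or measure peptide affinities by ITC. Avoid switching the deletion to an active background for this, as it will probably autoubiquitinate and turn over rapidly.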